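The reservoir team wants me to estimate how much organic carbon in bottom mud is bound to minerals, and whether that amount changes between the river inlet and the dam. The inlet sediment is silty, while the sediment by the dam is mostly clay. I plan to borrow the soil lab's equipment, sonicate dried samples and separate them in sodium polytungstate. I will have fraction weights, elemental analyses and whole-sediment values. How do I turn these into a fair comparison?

If I simply rinsed the dense fractions and analysed them, I might report a gradient along the reservoir that was really a gradient in carbon poured down the drain. In topsoils, three water washes remove about a tenth of total organic carbon, from almost none to a fifth depending on the soil. That is not established for reservoir mud, so I need to check mine.

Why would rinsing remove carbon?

The loss from topsoils is known, but its cause is unsettled. Sodium-loaded particles may disperse, and organic matter dissolve, as salinity drops and pH climbs. Or shaking in water may carry off soluble carbon and fine particles regardless of sodium. My procedure does not depend on either explanation.

First I will analyse the powder for carbon and nitrogen and ask the operator whether the instrument tolerates the salt. Then I will record starting dry masses and separate replicates from both ends of the reservoir, using the same liquid throughout.

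Some replicates will be washed. From the others I will only draw off the liquid, then dry, weigh and homogenise the dense fraction with its salt. I can remove any shell carbonate by acid fumigation in a fume hood.

Each pool equals carbon concentration times fraction mass, divided by starting dry sediment mass. For unwashed material, both measurements include the salt, so the dilution cancels. Summing the pools and dividing by whole-sediment organic carbon gives a recovery for each treatment. Nitrogen gets a separate recovery check, because reagent nitrogen can inflate it and a clean reagent does not ensure a complete budget.

With only a few replicates, a loss of a tenth could fail to reach significance. I will accept washing only if the comparison excludes a loss large enough to matter in both sediments. Otherwise I will report unwashed carbon and rinse a separate portion for anyone needing salt-free mud.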